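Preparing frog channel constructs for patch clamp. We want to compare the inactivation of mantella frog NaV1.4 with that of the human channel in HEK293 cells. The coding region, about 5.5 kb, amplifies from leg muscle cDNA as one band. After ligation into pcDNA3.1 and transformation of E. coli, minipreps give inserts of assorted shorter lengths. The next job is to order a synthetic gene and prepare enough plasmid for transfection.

A hasty order for standard human codon optimization may buy a gene that rearranges just as the native one does. Specify maximum DNA divergence with an unchanged protein.

1. Sequence the cDNA PCR product directly, because bacterial clones may corrupt your reference.
2. At every position, choose the synonymous codon least like the native one, breaking ties away from failed versions. This is the key step, since ordinary optimizers pursue expression and may keep whatever troubles the bacteria.
3. Remove repeats, promoter-like motifs, extreme GC content and runs of rare codons, which recoding can introduce.
4. Calculate identity as matching bases divided by coding length. Take the lowest practical value, since no safe threshold is known, and verify the translation.
5. Order with automatic optimization off, so the supplier preserves your design.
6. Digest and fully sequence every transfection preparation, and recheck after regrowth. The evidence covers only two related frog genes, so success needs confirming.
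7. Record alongside mock-transfected cells, because even intact constructs may give small currents.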